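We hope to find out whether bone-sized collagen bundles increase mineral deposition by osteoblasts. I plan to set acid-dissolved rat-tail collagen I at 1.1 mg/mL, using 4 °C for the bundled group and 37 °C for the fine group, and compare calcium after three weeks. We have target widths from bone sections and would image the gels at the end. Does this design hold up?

You could wrongly conclude that bundles don't matter without ever having made any. Cold gelation may miss bone-sized bundles, though evidence is thin, so image cell-free gels first. Alongside yours, set collagen at 37 °C with 8 kDa polyethylene glycol, which can produce such bundles, whereas larger versions give smaller fibers. Aim for 100% fractional volume occupancy by bracketing 200 mg/mL final. Measure stiffness too, since bundling can raise it about fivefold and confound your comparison. Keep cold gelation if its dimensions match bone. Otherwise, use the crowded gels once their dimensions and cell viability check out.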